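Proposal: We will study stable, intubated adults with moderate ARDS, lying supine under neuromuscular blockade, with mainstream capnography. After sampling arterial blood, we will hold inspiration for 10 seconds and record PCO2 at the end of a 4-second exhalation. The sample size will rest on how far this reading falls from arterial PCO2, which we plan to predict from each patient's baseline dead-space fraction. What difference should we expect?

Review: Breathing efforts would lower the reading, but the blockade rules them out. My concern is that a quantity obtained during rapid cycling is being used to predict what follows a long pause. When a system is sampled before it can settle, delay can pass for a permanent deficit, and that portion shrinks with waiting.

Here the apparent deficit is the baseline gap of roughly 11 mm Hg. During the manoeuvre, alveolar gas probably mixes and approaches venous PCO2, and slow units get time to empty. Your prediction is therefore likely to be too low, possibly by 5 mm Hg or more, and the study would be sized for a shortfall that isn't there.

Although the evidence is thin, this hold and expiration close essentially the whole average gap, even in non-severe ARDS. Please drop the fixed dead-space dilution model. Expect the first exhalation to read 1–2 mm Hg above arterial PCO2, with a standard deviation near 3.3. Size the study to estimate that bias and its limits of agreement, about ±6.5, allowing for repeated measurements within patients.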